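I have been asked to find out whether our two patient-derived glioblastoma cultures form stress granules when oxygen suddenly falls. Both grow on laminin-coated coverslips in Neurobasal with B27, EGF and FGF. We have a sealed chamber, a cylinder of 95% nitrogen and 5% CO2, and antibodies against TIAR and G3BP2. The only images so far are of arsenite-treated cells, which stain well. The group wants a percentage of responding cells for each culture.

Before booking the chamber, I need to think about the medium. Neurobasal contains about 0.23 mM sodium pyruvate, which can prevent hypoxic granules from forming. If I gas the cultures as they are, I could call them unresponsive when most of the cells are capable of responding. Degassing the medium or buying antioxidant-free B27 would leave the pyruvate there, and the arsenite images only vouch for the staining.

I will therefore work in this order.

1. I will grow the cells normally. About an hour before hypoxia, I will rinse them and switch to serum-free, high-glucose DMEM with glutamine and no sodium pyruvate. Any drug or vehicle goes in then, and normoxic controls get identical handling.
2. Just before gassing, I will remove half the medium to reduce dissolved oxygen.
3. I will flush for ten minutes to get below 1% oxygen and start with one hour in total, reflushing halfway. For an established line I would start with two hours. The CO2 in our cylinder will protect the pH.
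4. I will fix the moment I open the chamber, since granules dissolve within 15–30 minutes of reoxygenation.
5. I will count cytoplasmic foci carrying both TIAR and G3BP2 across about ten fields and at least 100 cells per condition, in triplicate. I will report the percentage of positive cells and the granules per positive cell.

The evidence for this effect is narrow, and I do not know what concentration inhibits our cells. Each culture therefore gets a pilot comparing growth medium, pyruvate-free DMEM, and that DMEM with 1 mM pyruvate restored, under both hypoxia and normoxia. The add-back will separate the effect of pyruvate from that of losing supplements. I will keep the shortest exposure that gives a clear response while the normoxic cells stay negative.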